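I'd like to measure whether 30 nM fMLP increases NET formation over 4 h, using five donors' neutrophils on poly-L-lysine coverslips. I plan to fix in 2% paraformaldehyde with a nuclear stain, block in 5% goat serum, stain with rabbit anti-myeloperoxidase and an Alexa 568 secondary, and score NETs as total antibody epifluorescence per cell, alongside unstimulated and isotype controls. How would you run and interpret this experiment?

Let's draw what the antibody can see. Every neutrophil already contains abundant myeloperoxidase (MPO), and making a NET mainly relocates it. Our total signal therefore measures how much MPO is retained and accessible, wherever it sits.

One route to that signal needs no NET at all. MPO is strongly cationic, and once released from granules it binds neutrophil surfaces. Although 30 nM fMLP alone releases primary granules weakly, we have adherent cells and four hours. If only a small fraction of cells make NETs, a little surface MPO on all the rest could equal or exceed the NET signal. That is a realistic size here. The isotype control misses it because the binding is specific, and the unstimulated control cannot correct for an increase caused by fMLP.

We also have intracellular MPO. Omitting detergent helps, but paraformaldehyde fixation and cell damage can admit antibody. Given the size of the granule store, even a minority of leaky cells could matter, and epifluorescence sums their signal with everything else.

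So we would keep the five paired donors and the staining, but change the score. We would wash gently, avoid permeabilisation, and measure decondensed DNA extending beyond cell outlines that also carries MPO, reporting its area per starting cell or the percentage of NET-forming cells. We would add a cell-impermeant DNA dye before fixation, PMA as a positive control, and parallel coverslips treated with DNase I before fixation. Citrullinated histone H3 would provide supporting evidence.

Total MPO fluorescence may well rise with fMLP even if NET formation does not, so we cannot interpret it as planned. We would conclude that fMLP induces NETs only if DNase-sensitive, MPO-positive extracellular DNA increases over each donor's unstimulated control. Brighter rims around cells with intact, lobed nuclei would indicate MPO release and surface binding.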